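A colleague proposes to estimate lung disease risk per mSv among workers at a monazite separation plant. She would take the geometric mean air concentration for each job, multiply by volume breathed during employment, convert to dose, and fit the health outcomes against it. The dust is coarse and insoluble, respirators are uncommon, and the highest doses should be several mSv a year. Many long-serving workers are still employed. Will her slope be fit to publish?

The slope depends on a dose scale that she has not checked. In workers breathing this kind of dust, bioassay can imply several times the intake assigned from job-group air samples. If all doses were too low by a common factor, risk per mSv would be too high by that factor.

She should first rebuild the histories with arithmetic means, since geometric means understate cumulative intake, and repeatedly sample highly exposed current workers. If predicted urinary thorium is detectable, she should obtain two or three 24-hour urines for ICP-MS from about five of them and from unexposed controls. Background-corrected excretion divided by the ICRP prediction for 1 Bq/day over the exposure period gives each intake.

She should calculate doses for 5, 10 and 15 µm dust, nose and mouth breathing, and different dissolution rates. The gap moves with these assumptions, and which intake is right remains unsettled. A ratio from a few heavily exposed people cannot simply rescale the cohort. She should hold publication until she can show how far the slope shifts under plausible alternative doses.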